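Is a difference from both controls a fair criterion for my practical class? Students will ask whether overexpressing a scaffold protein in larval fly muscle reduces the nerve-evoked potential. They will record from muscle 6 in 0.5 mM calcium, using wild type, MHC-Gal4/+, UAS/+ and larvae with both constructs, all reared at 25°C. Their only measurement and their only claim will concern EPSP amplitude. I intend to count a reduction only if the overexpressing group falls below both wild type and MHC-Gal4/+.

Yes, that criterion is sound for this exercise.

It causes trouble when the outcome is quantal content. Larvae with only this muscle driver, reared at 25°C, have miniature potentials about a quarter smaller than wild type and quantal content about a third higher. The two controls then sit at different levels, and a defective junction can match wild-type quantal content and be wrongly dismissed.

Your students are comparing only evoked amplitude, which stays nearly normal in driver larvae. Both controls give essentially the same baseline, so a clear reduction should show against each. Whatever causes the smaller miniatures makes no difference to that comparison.

Run the practical in the ordinary way:

1. Rear all four genotypes together at 25°C, and use the same saline and muscle throughout.
2. Have students record evoked responses with the same stimulation protocol and acceptance criteria for every genotype.
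3. Average the responses for each junction. Keep track of which larva it came from, so that repeated sweeps are not counted as independent animals.
4. Plot EPSP amplitude for all four groups. Check UAS/+ against wild type to see whether the insertion has an effect without the driver.
5. Compare the overexpressing group with wild type and with MHC-Gal4/+, reporting each difference in millivolts with its confidence interval.
6. Call the EPSP reduced if it is lower in both comparisons and the insertion alone does not account for it.

Keep the students' conclusion to the claim you have set. A smaller EPSP does not by itself say whether less transmitter was released or the muscle responded less to each vesicle, but they are not being asked to decide that.

There is no need to add miniature recordings or adjust the amplitudes. Keep your rule and run the class as planned.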